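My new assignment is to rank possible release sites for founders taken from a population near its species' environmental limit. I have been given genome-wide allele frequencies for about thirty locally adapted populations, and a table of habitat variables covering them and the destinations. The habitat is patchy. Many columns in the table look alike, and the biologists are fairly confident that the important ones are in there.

What I need most is a dependable matrix of SNP effects for a geometric offset. Thirty populations will not let a joint regression share out effects reliably among similar columns, and its errors would pass straight into my ranking. I would rather accept some repeated signal.

I will therefore run one latent factor mixed model per standardized variable, with the factor count taken from a genetic PCA. All L filtered SNPs stay in, since picking outliers offers no dependable gain. The coefficient vectors become the columns of B. With d as destination minus source on the same scale, I sort by dᵀBᵀBd/L, smallest first. I must use the whole matrix product, because totaling individual offsets drops the off-diagonal terms.

What if the biologists are wrong and I only have proxies? Then I would consider jointly fitting the environmental principal components covering about 95% of variance. I will run that anyway, alongside squared Euclidean distance, and report disagreements as uncertainty, because separate fitting has yet to prove itself on real populations.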